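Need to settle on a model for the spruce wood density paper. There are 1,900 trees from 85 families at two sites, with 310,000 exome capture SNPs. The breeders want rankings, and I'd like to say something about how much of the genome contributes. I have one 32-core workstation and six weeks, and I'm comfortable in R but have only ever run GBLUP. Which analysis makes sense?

Use GBLUP for the rankings and BayesC in the R package BGLR for the architecture. Both fit comfortably into six weeks.

1. Filter on call rate and minor allele frequency, and prune near duplicates (r² above 0.95).
2. Fit GBLUP with site and block effects, checking genotype by site interaction before pooling rankings.
3. Run four BayesC chains of 50,000 iterations, discarding 10,000 and estimating the inclusion proportion. Time 1,000 iterations first, allowing about 5 GB per genotype copy.
4. Cross-validate within and across families.

Report genomic heritability and the inclusion proportion under two or three priors. With family linkage and exome coverage, that proportion describes markers and cannot be read as the causal fraction of the genome. When SNPs vastly outnumber records, window models can inflate such proportions even if chains agree. BayesC may differ, so check recovery by simulating traits on your genotypes, thinning to 50,000 SNPs or fewer if needed. If recovery still fails or the proportion follows the prior, report how evenly variance spreads across linkage groups instead.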